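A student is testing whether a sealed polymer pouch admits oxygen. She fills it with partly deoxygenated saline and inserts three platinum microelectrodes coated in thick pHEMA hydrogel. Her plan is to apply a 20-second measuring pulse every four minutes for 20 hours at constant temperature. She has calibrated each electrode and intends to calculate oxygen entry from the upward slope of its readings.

**Question 1. Would a rising current prove that oxygen had entered?**

No. Pulsing platinum repeatedly beneath thick pHEMA can increase the current magnitude at unchanged oxygen, even when the pauses allow full replenishment. At a provisional 0.1% per pulse, her 300 readings could add about 30%, making a tight pouch seem leaky.

**Question 2. What schedule would hold this error near 2%?**

She should divide the tolerable error by the gain per pulse: 2/0.1 allows 20 pulses. Spreading these over 20 hours gives one reading an hour. Keeping the fast schedule and subtracting a common baseline would work poorly, because heavily pulsed electrodes drift apart.

**Question 3. How can she verify that allowance?**

The per-pulse figure is only loosely established, so she should run at least three electrodes hourly and three at any faster interval she wants, for 20 hours in protein-free buffer at steady oxygen and temperature. Percentage gain per pulse is 100 × slope × interval / initial magnitude, using the slope of current magnitude against time. Agreement between the groups supports planning by pulse count.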